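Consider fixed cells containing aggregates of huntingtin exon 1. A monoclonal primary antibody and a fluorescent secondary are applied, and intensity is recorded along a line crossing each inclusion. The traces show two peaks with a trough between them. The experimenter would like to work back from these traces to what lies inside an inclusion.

At each position, signal roughly follows protein amount × antibody access × epitope availability × binding efficiency. One trace cannot reveal which factor makes the trough. Two IgGs in the same inclusion, however, meet the same protein and similar physical barriers.

Therefore, before interpreting or counting, apply rim-labeling and proline-repeat antibodies from different species together, without retrieval, and overlay their traces. If one fills the other's trough, protein is present and IgG can enter, which points to differing epitope availability. If both dip, the cause remains open, and further clones are worth trying.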